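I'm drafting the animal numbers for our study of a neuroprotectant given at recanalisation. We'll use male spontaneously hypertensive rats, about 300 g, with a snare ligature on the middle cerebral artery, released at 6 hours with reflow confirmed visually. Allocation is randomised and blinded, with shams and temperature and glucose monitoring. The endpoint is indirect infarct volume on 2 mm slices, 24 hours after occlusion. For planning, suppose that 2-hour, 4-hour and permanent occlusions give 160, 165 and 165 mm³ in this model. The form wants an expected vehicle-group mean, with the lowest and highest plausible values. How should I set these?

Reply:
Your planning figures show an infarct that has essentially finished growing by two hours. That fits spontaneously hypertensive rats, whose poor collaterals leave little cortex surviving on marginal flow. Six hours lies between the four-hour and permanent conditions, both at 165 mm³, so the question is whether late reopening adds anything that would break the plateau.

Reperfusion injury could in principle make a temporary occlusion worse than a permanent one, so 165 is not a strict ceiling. Do your figures exclude it at six hours? They don't, because none involves blood returning to vessels that have been ischaemic for that long. Reasoning only leaves the possibility open. Its size is estimated from experimental findings in these rats, where six-hour release can give infarcts roughly half as large again as permanent occlusion, although earlier release matches it. Indirect measurement does not remove the excess. That evidence is thin and laboratories disagree, so treat it as a risk.

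Put about 250 mm³ on the form, with plausible limits of 160 and 290, and explain that the width reflects uncertainty about injury from late reflow. Run your first few vehicle rats alongside a few permanent occlusions, and revise the mean and standard deviation from what you find.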